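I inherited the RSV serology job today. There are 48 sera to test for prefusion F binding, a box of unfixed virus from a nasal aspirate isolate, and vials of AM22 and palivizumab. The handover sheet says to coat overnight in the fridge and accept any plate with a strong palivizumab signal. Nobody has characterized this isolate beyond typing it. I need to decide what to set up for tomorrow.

That acceptance rule worries me. Clinical isolates often fare worse at 4 °C than at 20 °C, and palivizumab binds both conformations, so I could lose much of the prefusion F and still pass the plate.

I'll coat tomorrow instead, trying PBS for one to two hours at 20 °C, and continue straight away. Since those conditions are unproven, each plate gets triplicate AM22 (P) and palivizumab (T) wells. I'll subtract background and compare P/(P + T) with baseline. I'll only refrigerate once this isolate has held up for the full intended time.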